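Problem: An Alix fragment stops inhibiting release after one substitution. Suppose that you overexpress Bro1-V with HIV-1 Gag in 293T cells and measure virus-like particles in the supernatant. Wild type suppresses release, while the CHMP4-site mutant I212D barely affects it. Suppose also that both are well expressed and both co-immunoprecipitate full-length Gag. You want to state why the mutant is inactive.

Possible causes: The mutant may be inactive through lost CHMP4 binding, lost binding to Gag's NC region, or both. A full-length pull-down cannot separate these, because Bro1-V also holds Gag through p6. Support for the mutant retaining full-length Gag is informal, and its failure to bind p6-deleted Gag has been seen on blots but not put into numbers. A weakened NC contact is the likely explanation.

Check: Compare wild type and mutant against full-length, p6-deleted and NC-deleted Gag, with equal inputs and comparable expression. Wild type must bind all three. Use Bro1-V itself, since I212D spares Gag binding in isolated Bro1.

Follow-up: If a defect appears, disable each contact separately and confirm that the unaltered control still inhibits. The p6 contact is dispensable, as Bro1-V F676D remains inhibitory. If inhibition needs NC binding, I212D cannot reveal whether CHMP4 also contributes.

Decision: Favor CHMP4 if the mutant binds every version normally. If it loses one, record the cause of inactivity as confounded.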